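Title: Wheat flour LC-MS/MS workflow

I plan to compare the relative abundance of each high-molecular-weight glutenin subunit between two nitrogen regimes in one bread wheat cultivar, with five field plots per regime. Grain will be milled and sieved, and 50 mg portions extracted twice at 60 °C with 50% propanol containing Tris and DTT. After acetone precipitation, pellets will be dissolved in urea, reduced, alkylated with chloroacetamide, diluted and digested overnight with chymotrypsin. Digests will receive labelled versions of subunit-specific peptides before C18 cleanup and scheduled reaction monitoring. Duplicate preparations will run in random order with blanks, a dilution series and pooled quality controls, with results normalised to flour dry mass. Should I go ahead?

Routine proteomics works best on soluble proteins with regularly spaced lysine and arginine residues. High-molecular-weight glutenins instead form disulfide-linked polymers and contain long glutamine- and proline-rich repeats with few tryptic sites. This workflow accommodates both features. Warm propanol with DTT releases and dissolves the subunits, while chymotrypsin cuts at residues such as tyrosine and leucine. Precipitated gluten can be difficult to redissolve, but urea, renewed reduction and alkylation are appropriate remedies.

Chymotrypsin cleaves less predictably than trypsin, and labelled peptides added after digestion cannot correct for extraction losses or incomplete cleavage. That would matter for absolute amounts or molar ratios between different subunits. Here, each subunit is compared with itself across regimes in one cultivar, so sequence-dependent peptide yields should largely cancel. Higher nitrogen may increase the protein load, but double extraction and overnight digestion make a large recovery bias unlikely. Duplicate preparations will reveal erratic recovery, while the dilution series and labelled standards address detector linearity and ion suppression.

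Similarity between subunits could confuse assignment, but subunit-specific peptides with coeluting standards address this, and using one cultivar removes allelic differences between treatments. Normalisation to flour dry mass is also appropriate. It reports how much of each subunit a given mass of flour contains, so an increase may accompany a general rise in grain protein and need not indicate a larger share of that protein. This defines the quantity being compared and does not bias its measurement.

None of these risks appears large enough to justify altering the workflow, so it should go ahead as planned. Confidence is fairly high that it will give sound between-regime fold changes for each subunit per unit of dry flour.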